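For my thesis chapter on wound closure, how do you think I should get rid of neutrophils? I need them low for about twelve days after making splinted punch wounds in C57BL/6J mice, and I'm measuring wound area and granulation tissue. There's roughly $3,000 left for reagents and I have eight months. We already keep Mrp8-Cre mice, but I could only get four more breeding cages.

I'd use antibodies, following the Boivin 2020 combination protocol, because rat 1A8 alone often fails within a week in B6 mice. Starting two days before wounding, give 25 micrograms of 1A8 intraperitoneally daily, plus 50 micrograms of anti-rat kappa (MAR18.5) every other day. Controls get isotype plus MAR18.5. Ten per group should fit your budget.

Pilot three per group through day 12 first, checking blood with intracellular Ly6G (surface staining is masked) and wounds by histology. If depletion slips, try murinized 1A8, though it can raise monocytes, which could alter granulation. With either regimen, count monocytes per microliter and per wound. If they rise above controls, confirm your result with a method that leaves them stable.

Mrp8-Cre crossed to homozygous iDTR is a reasonable backup, needing one generation but repeated diphtheria toxin. Mrp8-Cre with floxed Mcl1 gives lasting neutropenia, but two generations in four cages would consume most of your eight months.

Check splints daily, since infection or loosening will distort closure.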